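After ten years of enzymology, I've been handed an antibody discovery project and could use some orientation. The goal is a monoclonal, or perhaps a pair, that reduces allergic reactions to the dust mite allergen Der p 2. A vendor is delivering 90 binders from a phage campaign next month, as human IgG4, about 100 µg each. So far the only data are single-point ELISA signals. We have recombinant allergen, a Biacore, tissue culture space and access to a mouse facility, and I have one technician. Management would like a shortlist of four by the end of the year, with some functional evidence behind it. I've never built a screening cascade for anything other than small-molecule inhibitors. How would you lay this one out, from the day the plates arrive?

Build the cascade around blocking patient IgE, since epitope coverage usually matters more than affinity. Order sera from 10 to 15 Der p 2-sensitized donors now.

Spend the first three weeks on Biacore off-rates and epitope binning, budgeting 20 µg per clone. Alongside, test all 90 for inhibition of biotinylated allergen binding to captured IgE from pooled sera.

Take about 12 across bins into individual sera, singly and in cross-bin pairs. Keep partial blockers, which often pair well. Reorder milligram amounts then, checking aggregation and endotoxin.

Choose four by basophil activation, or degranulation of serum-sensitized RBL cells expressing human FcεRI. Rank by the shift in allergen dose response, much like a competitive inhibitor's, with isotype and antibody-only controls. Save mice for confirming the best pair.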